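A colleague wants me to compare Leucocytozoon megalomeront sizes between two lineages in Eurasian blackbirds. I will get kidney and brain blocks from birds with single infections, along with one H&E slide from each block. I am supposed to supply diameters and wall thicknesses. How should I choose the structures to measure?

Most people would start by measuring everything with a thick pink wall and rounded bodies inside, assuming any missing central body lay outside the section. But I could end up measuring blood vessels that way. A vessel packed with what look like meronts can pass for a megalomeront, its wall standing in for the capsule. That is known for lSTAL5 in tawny owls, on very slim material, and blackbirds may or may not do the same.

So I'll look first for the central body, the enlarged host nucleus. Wherever I can't see it, I'll request further levels and a smooth muscle actin stain on the adjacent section. Ordinary vessels should label, and I mustn't mistake a passing capillary for the structure's own wall. I'll read the stain alongside any lining, erythrocytes or branches, since no one feature settles it.

Actin in or around the wall, a vascular feature and no central body will mean an intravascular cluster consistent with meronts. Ambiguous structures will get a description only. I'll compare sizes using just those with a central body inside one enlarged host cell.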